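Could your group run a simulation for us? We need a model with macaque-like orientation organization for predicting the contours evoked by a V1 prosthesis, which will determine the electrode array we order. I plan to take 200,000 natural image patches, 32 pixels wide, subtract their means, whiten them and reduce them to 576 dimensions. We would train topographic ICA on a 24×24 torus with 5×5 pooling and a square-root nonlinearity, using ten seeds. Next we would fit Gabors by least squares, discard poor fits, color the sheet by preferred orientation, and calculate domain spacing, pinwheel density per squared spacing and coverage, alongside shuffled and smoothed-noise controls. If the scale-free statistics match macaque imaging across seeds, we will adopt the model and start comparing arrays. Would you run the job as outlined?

Since an array order depends on this, I want to trace what each step does to the map. Whitening and truncation could favor the pixel axes, but 576 components correspond to a cutoff of roughly 13.5 cycles per patch, inside the sampling limit of 16, so the troublesome corner frequencies are mostly removed. Discarding poor Gabor fits leaves holes that could distort pinwheel counts, although the existing outputs will show whether those holes are extensive.

The pooling concerns me more. It is there to bring similar orientations together, but it groups any filters whose energies covary, so it also arranges receptive field position and spatial frequency. All these properties compete for a sheet only about five pooling widths across. An orientation domain could therefore be a cluster of filters covering one image location, with the next domain covering somewhere quite different. In macaque V1, position drifts smoothly, and a full orientation cycle fits within substantially overlapping receptive fields.

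The torus also does more than remove edges. A closed sheet cannot map smoothly and one-to-one onto a flat image patch, so any retinotopy must fold or break. That matters because an evoked contour depends heavily on where neighboring electrodes place their phosphenes.

Would the planned statistics expose this? I doubt it, because coloring by orientation discards position, and suitably filtered noise can produce a pinwheel density near the macaque value. Even beating your controls across ten seeds would leave the relationship between orientation and position untested.

I would run the training, but change the adoption rule. Using the Gabor centers already fitted, require locally orderly retinotopy over an array-sized region, with macaque-like displacement per orientation cycle, measured in receptive field widths. If that fails, the model should not guide the order. I am fairly confident that the current rule risks accepting convincing pinwheels with misleading contours, though I cannot know the size of the mismatch before running it.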